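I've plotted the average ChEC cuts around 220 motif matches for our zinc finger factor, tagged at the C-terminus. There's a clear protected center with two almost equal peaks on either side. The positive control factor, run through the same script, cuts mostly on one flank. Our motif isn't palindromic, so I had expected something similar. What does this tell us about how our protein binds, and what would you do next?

It suggests that your protein occupies the motif and that MNase reaches both flanks about equally. Cutting asymmetry reflects where the tagged end sits, so a monomer bound in one orientation can give this pattern if its C-terminus is central or on a long, flexible tail. It isn't evidence of a dimer by itself.

Averaging can also hide asymmetry, so I'd proceed in this order:

1. Check the strand column in your motif file. The control suggests that the script works, but missing strands or matches listed in both orientations would still symmetrize your plot. Plot plus and minus matches separately without flipping them. Mirror-image skews mean that orientation was lost.
2. Make a heatmap of individual sites, sorted by left versus right cutting. If well-covered sites are mostly balanced, the symmetry is real. Two groups that reproduce across replicates suggest different binding modes or neighboring proteins.
3. Replot only strong motif matches at an early time point, ideally about 30 seconds, beside free MNase. Weak matches and longer digestion can even out the flanks, and a GC-rich motif can look protected simply because MNase prefers AT-rich DNA.

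If the symmetry survives, nothing is wrong and you can use the sites as they are. If orientation matters, try tagging the N-terminus, particularly if it lies closer to the zinc fingers. Shortening the linker is a poorer bet, since it may change little on a flexible tail and can abolish cutting, probably when the tagged end sits far from DNA. Try it only alongside the long version.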